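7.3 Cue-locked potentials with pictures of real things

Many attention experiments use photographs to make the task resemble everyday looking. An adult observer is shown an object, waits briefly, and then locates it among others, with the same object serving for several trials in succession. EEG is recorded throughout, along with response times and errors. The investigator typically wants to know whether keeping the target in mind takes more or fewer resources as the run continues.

In this task, voltage 475–700 ms after the cue is generally negative and rises with repetition. Convention equates a more positive value with greater load, but here searches become faster and more accurate while contralateral delay activity (CDA), an index of storage, shrinks. That combination weighs strongly against growing load.

Begin by examining polarity at Fz, Cz and Pz, together with scalp maps. Measure the N2 (200–250 ms), N400 (350–450 ms) and late window separately. Describe the late rise as a change in voltage, and draw conclusions about resources from behaviour and CDA.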